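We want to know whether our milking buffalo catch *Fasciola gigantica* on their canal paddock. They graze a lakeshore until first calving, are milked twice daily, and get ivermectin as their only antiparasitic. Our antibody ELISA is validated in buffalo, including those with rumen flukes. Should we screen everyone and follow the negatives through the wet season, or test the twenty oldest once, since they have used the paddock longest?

**Best answer:** Cross-reaction with rumen flukes is the usual concern, but your validation covers it.

What bothers me is judging one place by animals that have lived in two. A marker that outlasts exposure travels with its carrier and gets blamed on the latest address. Ivermectin doesn't kill liver flukes, so lakeshore infections could condemn a harmless paddock.

With *F. hepatica*, untreated heifer infections can apparently keep many cows seropositive for years, probably through a few surviving flukes. For your species that is only a suspicion, and your first option gets around it.

Before the rains, obtain numerical antibody levels across ages, with faecal egg counts. Levels that fall with age, with few eggs, would suggest old infection. Then retest the negatives after the wet season, keeping them off the lakeshore and its cut grass, even when they are out of milk. Blame the paddock if they seroconvert with no other exposure.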